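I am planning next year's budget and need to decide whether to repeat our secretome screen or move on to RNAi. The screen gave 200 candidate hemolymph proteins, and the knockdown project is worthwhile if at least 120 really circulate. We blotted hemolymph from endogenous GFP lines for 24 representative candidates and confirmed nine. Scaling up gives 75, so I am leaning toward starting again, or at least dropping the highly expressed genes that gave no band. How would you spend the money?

Spend a little on calibrating the western before deciding. Your 75 estimates how many candidates would give bands, and this assay may overlook half or more of genuine circulating proteins. Evidence for that figure is limited, so measure it at your own bench.

Obtain at least five independently established hemolymph proteins as comparable endogenous GFP lines, and preferably many more. Include scarce and processed proteins of various sizes. Run them exactly as you ran the candidates, with untagged and intracellular GFP controls, and retain every failure. If none appears, fix the assay.

Calculate s as the fraction detected. Your estimated number of circulating candidates becomes 75/s, up to a maximum of 200. It reaches your threshold of 120 when s is about 0.6 or lower.

Put Wilson intervals on both detection rates, since either could be wide enough to change the decision. A panel rate near nine in 24 favors proceeding, while nearly complete detection of a well-matched panel favors rescreening. If the answer is borderline, test more lines. Keep the highly expressed blanks meanwhile, because strong transcription cannot rule out a lost tag or a misfolded fusion.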